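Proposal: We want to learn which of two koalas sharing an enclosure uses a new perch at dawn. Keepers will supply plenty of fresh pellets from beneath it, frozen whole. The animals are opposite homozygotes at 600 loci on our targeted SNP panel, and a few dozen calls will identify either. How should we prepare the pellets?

Review: You will be recovering a thin layer of cells from a stored solid. Cutting such a layer off probably collects it patchily, along with inhibitors. In koala pellets, expect to lose about two thirds of loci, which is why full genotypes call for shaking fresh pellets in lysis buffer and freezing the wash.

That loss may well occur here, but it can't change your answer. A third of 600 loci is still 200, and a missing call cannot turn one animal's homozygote into the other's. Shave the frozen pellets, extract the shavings as usual, and match the called loci to the two known genotypes.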